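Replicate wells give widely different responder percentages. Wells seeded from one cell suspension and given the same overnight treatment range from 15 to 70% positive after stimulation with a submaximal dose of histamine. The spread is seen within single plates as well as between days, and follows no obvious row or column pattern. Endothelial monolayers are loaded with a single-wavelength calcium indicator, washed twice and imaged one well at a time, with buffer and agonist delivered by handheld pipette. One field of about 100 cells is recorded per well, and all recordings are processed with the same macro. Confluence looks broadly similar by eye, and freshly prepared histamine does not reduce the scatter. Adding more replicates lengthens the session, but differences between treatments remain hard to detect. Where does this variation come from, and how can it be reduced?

Hand pipetting is the most likely source. Endothelial cells respond to shear with calcium transients, so each buffer addition is a variable stimulus that can distort the scoring. Start by comparing traces and cutoffs from three low and three high wells, then work through these causes:

1. Buffer responses inflate the threshold or baseline. Low-scoring wells will show large buffer transients and visible histamine responses. If the macro uses each well's buffer mean plus three SDs, cap that at one fixed value above the noise of quiet wells and below clear responses, provided the two separate. Count buffer responders separately against the cap, since shear can also mimic a histamine response, and check that traces return to baseline before histamine. In future, pipette slowly against the wall and allow three to five minutes for recovery.

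2. Histamine mixes unevenly. Delayed or sweeping onsets are the clue. Add an equal volume at twice the final concentration, ideally with an electronic pipette.

3. Wells change while waiting. Plot responses against imaging order, and stagger loading if they drift. Wash gently, keep temperature constant and give each well the same 20-minute rest.

4. Single fields are unrepresentative. Counting error for 100 cells explains only about ten percentage points either way, but local density adds more. Image well centres at lower magnification.

Before adding replicates, test the revised method on six identical wells, finishing with 100 µM histamine to confirm responsiveness. If scatter persists, use each cell's response relative to that maximum, since percentages exaggerate small shifts near a threshold.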